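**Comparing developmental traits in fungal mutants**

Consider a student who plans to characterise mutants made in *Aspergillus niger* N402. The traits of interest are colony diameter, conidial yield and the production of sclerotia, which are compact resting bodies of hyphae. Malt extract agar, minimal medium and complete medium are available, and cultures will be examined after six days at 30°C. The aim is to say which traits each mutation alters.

The usual approach is to read all three traits from one set of ordinary plates. However, N402 itself does not give a sclerotial response in six days on plain malt extract agar, so a defective mutant can look just like its parent.

Sclerotia need their own plates, made from malt extract agar with 1% (v/v) Triton X-100. On this medium, N402 forms them on all sides of its colonies. The base matters, as experience at the bench is that the same dose fails in minimal and complete media.

A workable procedure is to spread about 25–100 conidia per 9 cm plate, at similar density for all strains, and incubate at 30°C under consistent lighting. Induction varies between experiments, so the parent belongs on the same batch in each of about three runs. Record colony size and sclerotia per well-separated colony under a stereomicroscope on days 6 and 14.

A mutant's zero counts only when the parent responded and the mutant grew adequately. Report the result as Triton-induced sclerotium formation, and take ordinary growth and conidiation from detergent-free plates.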